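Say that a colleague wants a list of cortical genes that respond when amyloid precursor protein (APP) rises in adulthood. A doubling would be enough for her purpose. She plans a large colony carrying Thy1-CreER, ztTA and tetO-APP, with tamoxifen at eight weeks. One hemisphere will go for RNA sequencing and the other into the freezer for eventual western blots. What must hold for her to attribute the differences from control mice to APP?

Start from how the protein is made. Tamoxifen activates CreER, CreER removes a stop cassette from the converter, and the resulting tTA activates tetO-APP. RNA differences can thus contain three contributions:

observed change = APP response + other effects of induction + noise.

A gene list can emerge even if the first term is zero. Her design invites that outcome, since ztTA with Thy1-CreER and tetO-APP leaves human APP undetectable in young adult cortex. The reason has not been identified, and ztTA's better published showing with a fluorescent reporter does not carry over. ROSA-LNL-tTA gives two- to threefold total APP in this cross, so she should use it.

Next, derive a measure of the APP produced. A band's intensity reflects both abundance and loading. Dividing by GAPDH corrects for loading, and dividing again by the nontransgenic value sets endogenous APP to one:

F = (total APP/GAPDH) ÷ mean nontransgenic (total APP/GAPDH).

She needs F of about two or more after induction, and no human APP without induction. These two conditions define the pilot.

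1. Breed about four triple heterozygotes each for induced and uninduced groups, along with nontransgenic mice. Allow for losing around one injected animal in ten.
2. Starting at eight weeks, give fresh tamoxifen at 180 mg/kg intraperitoneally once daily for five days. Harvest 14 days from the first injection.
3. Blot about 30 μg of cortical RIPA extract beside a positive lysate. Use 6E10 (1:3000) for human APP, Y188 (1:5000) for total APP and anti-GAPDH (1:5000).
4. Should untreated triples express, examine mice lacking CreER. Should only the positive lysate react with 6E10, verify genotypes and assay excision by PCR. An intact cassette calls for checking induction and driver, and an excised one for checking tTA and responder.

With both conditions met, she should expand the ROSA-LNL-tTA colony and sequence induced triples against tamoxifen-treated littermates lacking only tetO-APP.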